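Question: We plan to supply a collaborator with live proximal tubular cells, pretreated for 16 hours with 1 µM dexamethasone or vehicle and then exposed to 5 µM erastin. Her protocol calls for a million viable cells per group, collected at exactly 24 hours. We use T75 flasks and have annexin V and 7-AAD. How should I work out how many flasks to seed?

Best answer: The simple approach is a pilot with one final count. That sort of measurement can hide an early difference which later closes or flips, and your system is a case in point. Dexamethasone can increase death at 16 hours yet reduce it at 24, probably because ferritin induction and lower labile iron overcome the loss of glutathione.

That causes an error when someone uses one hour's result to describe other hours, or susceptibility in general. You need only the yield at a fixed collection time. However the curves travel beforehand, the 24-hour count is the quantity you want.

Run a few independent flasks per group under the real conditions, and count total double-negative cells at 24 hours. Divide a million by each group's yield per flask, round up, and add your usual margin for handling losses.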